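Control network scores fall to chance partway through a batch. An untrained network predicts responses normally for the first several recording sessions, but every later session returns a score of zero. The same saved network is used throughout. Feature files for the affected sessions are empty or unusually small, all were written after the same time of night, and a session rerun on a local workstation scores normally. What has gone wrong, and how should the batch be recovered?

Feature writing most likely failed overnight because a disk or quota filled, and the scoring code turned missing data into zeros. The successful local rerun suggests the network is fine.

1. Check the logs at the first bad timestamp, along with free space, quota and file count limits, including temporary storage. If those were fine, look for a dropped mount or a time or memory limit.
2. Free space, restore the mount or raise the limit, then test one session there.
3. Regenerate all features and scores from the last apparently good session onward, using the same saved network and clearing cached results. Use the workstation if the fault persists.
4. Write future files under temporary names, renaming them only after checking shape, finite values and nonzero variance, and make scoring stop on invalid input.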